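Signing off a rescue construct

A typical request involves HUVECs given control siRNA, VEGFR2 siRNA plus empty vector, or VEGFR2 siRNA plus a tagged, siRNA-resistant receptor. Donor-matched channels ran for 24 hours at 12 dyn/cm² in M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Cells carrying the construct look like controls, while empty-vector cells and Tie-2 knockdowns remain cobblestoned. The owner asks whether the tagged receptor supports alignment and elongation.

1. Read the flow medium from the run record. Normal morphology would say little about rescue in EBM-2 with 2% serum, where HUVECs align and elongate despite VEGFR2 knockdown, although shear still phosphorylates the receptor. These channels ran in M199, where both responses need VEGFR2 with or without growth supplements. The ordinary rescue comparison therefore applies, and no second medium is needed.
2. Confirm the controls. Tie-2 loss blocks remodeling in either base, so it shows that defects are detectable. The empty-vector defect shows directly that these cells needed VEGFR2.
3. Fit ellipses to over 500 VE-cadherin outlines from at least five fields per channel, so that one patch cannot dominate. Record major axis divided by minor axis, along with separate parallel and perpendicular fractions.
4. Compare construct, empty-vector and control groups within donors. Use channel summaries, because neighboring cells are not independent replicates.
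5. Approve the construct if it brings both responses back to about control levels. State the medium and shear in the record, since the conclusion applies to those conditions.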